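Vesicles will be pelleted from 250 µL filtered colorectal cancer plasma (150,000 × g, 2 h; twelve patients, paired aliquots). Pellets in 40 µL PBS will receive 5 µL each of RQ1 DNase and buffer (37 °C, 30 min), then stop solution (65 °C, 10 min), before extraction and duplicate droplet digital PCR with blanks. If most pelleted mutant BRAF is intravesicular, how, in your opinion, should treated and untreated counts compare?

The comparison depends on vesicles keeping DNase out for as long as it is active. Digestion at 37 °C in buffered saline contains no detergent and should leave membranes largely intact. Heating to 65 °C could make some leaky, but the stop solution goes in first, and its EGTA removes the calcium that DNase I needs for stability and full activity while the heat inactivates it. A large loss would need both extensive leakage and surviving enzyme, which is unlikely. DNA released after inactivation is still recovered, provided you extract the whole reaction without pelleting again.

The salt in PBS slows DNase I, so some external DNA could survive. However, roughly five units for 30 minutes is a generous amount for the nanograms likely to be present, and this would not lower the count of protected DNA.

I would expect treated mutant BRAF counts to be close to the untreated counts or modestly lower, with most of the signal retained and the drop reflecting the external fraction. With only 250 µL of plasma, low-copy pairs will scatter in both directions, so judge retention across the patients with clearly detectable mutant DNA. A detergent-plus-DNase aliquot, which should lose the signal, would confirm that membranes provide the protection.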